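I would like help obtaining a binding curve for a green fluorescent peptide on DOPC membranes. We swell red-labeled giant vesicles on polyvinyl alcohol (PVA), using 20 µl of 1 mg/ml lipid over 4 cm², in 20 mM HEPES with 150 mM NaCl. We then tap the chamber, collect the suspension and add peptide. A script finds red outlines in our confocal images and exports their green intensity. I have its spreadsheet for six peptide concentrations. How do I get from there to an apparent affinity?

Open the red images before fitting anything, because your curve depends on each outline being one freely exposed membrane. In 150 mM NaCl, vesicles swell on PVA as crowded domes anchored to the film. Tapping, which works in low salt, tears these off as packed clusters. Your script may therefore be measuring contacts where two bilayers overlap and peptide access is restricted. If you see bunches of touching rings, remake the samples as follows.

1. Spin coat 5% PVA (molecular weight about 145,000) onto plasma-cleaned glass, and give it 30 minutes at 50°C.
2. Cut the lipid to about a quarter of your present load, so that vesicles grow apart. The volume in µl is 1.3 times the area in cm², divided by the concentration in mg/ml. For you, that is 5.2 µl, spread uniformly.
3. Vacuum dry for two hours or longer, then swell in 1 ml of your buffer for about an hour at room temperature. Check crowding at the film and a few micrometers above it.
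4. Detach the vesicles by gently drawing up and expelling 200 µl just above the surface. Do not tap. Do not sonicate either, as the resulting tubules and debris would contaminate your signal.
5. Use a cut tip to transfer them to chambers pretreated for five minutes with 3 mg/ml beta-casein.
6. Confirm that you have clean, single vesicles of about 10–100 µm. The yield at this load has not been quantified, so lower the load if clusters persist.

Now repeat the titration with fixed imaging settings, letting binding equilibrate. Measure background-corrected green intensity on isolated vesicles only, and plot it against free peptide concentration, c. If it follows simple saturation, fit I = Imax × c/(Kd + c) to obtain the apparent Kd.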